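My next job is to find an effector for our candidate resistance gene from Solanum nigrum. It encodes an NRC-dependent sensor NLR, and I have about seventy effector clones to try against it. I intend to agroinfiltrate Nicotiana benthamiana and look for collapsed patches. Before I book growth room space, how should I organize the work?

I need to see the sensor alone first. Rpi-amr5 and Rpc2 from S. americanum kill this plant without effectors by activating its NRC helpers. If mine does likewise, seventy dead patches would tell me nothing, and I might throw out a real resistance gene.

So I'll compare sensor and empty vector at several densities, in both wild type and nrc2/3/4. If the sensor is quiet and functional in wild type, I can screen there. If death fades on dilution, a lower dose might do, as long as effector responses survive. If both genotypes die, replacing these helpers won't rescue me.

If only wild type dies, I'll try S. nigrum NRC2 in the knockout. It must stay quiet with my sensor and support a known sensor and effector pair. Sharing a species isn't enough, given that Rpi-amr5 kills unprompted with S. americanum NRC3. Even a helper that passes might not work with my sensor, so I'll log blank spots as inconclusive.

I'll sow both genotypes and run the pilot before growing the effector cultures.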